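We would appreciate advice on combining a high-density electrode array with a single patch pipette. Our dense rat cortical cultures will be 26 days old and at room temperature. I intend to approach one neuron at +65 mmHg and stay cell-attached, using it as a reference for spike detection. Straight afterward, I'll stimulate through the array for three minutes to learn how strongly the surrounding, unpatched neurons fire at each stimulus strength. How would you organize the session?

Your stimulation currently falls just when the pipette has made some of those neurons more excitable. Outflow and indentation mechanically provoke a calcium plateau that spreads for hundreds of micrometers in these cultures, recruiting roughly a third of neighbors, with wide variation. Responders temporarily have lower thresholds, and repetitively spiking ones fire faster when driven. The array will be sampling those same cells. Staying cell-attached offers no protection, since the plateau begins before contact and needs no rupture.

I would organize it this way:

1. Choose the stimulation sites before lowering the pipette.
2. Approach the reference neuron, indent it, release pressure and seal with weak suction.
3. Mark the seal time in the array file.
4. Replace the reference if it is injured or breaks in prematurely, and count from the new seal.
5. Watch the reference cell's spontaneous spikes for drift. Their recovery is uncharacterized, and the same pause is the first remedy to try.
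6. Begin the three-minute stimulus series 10 minutes after the last seal, when the neighbors' evoked firing is back to about baseline.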